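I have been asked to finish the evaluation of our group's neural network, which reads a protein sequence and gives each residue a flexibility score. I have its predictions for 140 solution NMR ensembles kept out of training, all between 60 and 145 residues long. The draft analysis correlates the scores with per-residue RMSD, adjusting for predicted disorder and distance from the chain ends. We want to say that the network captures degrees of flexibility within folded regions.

What is the least capable program that could pass this analysis? A loop detector would do it. Loops usually vary more than helices and strands even in ordered regions, and neither adjustment removes that. My deciding test must therefore be whether we beat a bare secondary structure rule, a bar that even established disorder and B-factor predictors can miss.

First I need clean targets. I will superpose the models in sliding ten-residue windows and average each residue's RMSD over the windows containing it, which removes rigid-body motion.

For the rule, I will run PSIPRED and assign helix = 1, strand = 2 and coil = 3. Taking assignments from the coordinates would give it information our network lacks.

Within each protein, I will compute Spearman correlations with RMSD for the network, the rule, a disorder predictor and DynaMine, expressed as 1−S². The rule is full of ties, so I will average tied ranks and take the Pearson correlation of the ranks.

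The claim then rests on d = ρ(network) − ρ(rule), one value per protein. I will report median correlations, median d and a Wilcoxon signed-rank test, since a higher median alone could be chance. Any partial correlations we keep must also control for secondary structure.

Readers also need to know what is attainable. I will run CABSflex on one model per protein and score it identically, expecting only about 0.7 despite its access to the structure. I will give the fractions of proteins reaching 0.6, which is very good, and 0.7, which is excellent.

Finally, I will inspect strongly negative cases for disulfides or cofactors and compare methods protein by protein, trying a cross-validated combination if their strengths differ. Even a win establishes only better ranking of local ensemble variability. Sparse restraints also widen ensembles, so amplitudes and timescales would need relaxation data.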